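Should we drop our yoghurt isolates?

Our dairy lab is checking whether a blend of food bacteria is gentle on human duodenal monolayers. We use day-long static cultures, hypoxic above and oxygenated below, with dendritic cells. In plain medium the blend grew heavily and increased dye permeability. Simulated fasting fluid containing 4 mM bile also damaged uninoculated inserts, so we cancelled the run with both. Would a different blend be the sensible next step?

Best answer: Run the cancelled combination first. Bile can restrain bacterial growth, and bacteria can lessen bile injury under hypoxia, so two failed controls do not rule it out.

Keeping everything else unchanged, try 0, 2, 4 and 8 mM bile with and without the blend. Accept combinations whose live/dead staining and permeability fall within replicate variation of hypoxic inserts given neither, then use the accepted dose closest to 4 mM. The separate controls need not survive. Evidence for this protection is slim and may not extend to dairy strains, so confirm it with each donor.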